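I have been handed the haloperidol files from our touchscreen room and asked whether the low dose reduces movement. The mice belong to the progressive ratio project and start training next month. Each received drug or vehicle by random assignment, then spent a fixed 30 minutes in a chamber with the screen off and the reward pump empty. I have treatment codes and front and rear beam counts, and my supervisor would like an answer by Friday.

Spontaneous movement can decline under dopamine blockade that leaves practised, cued actions intact. That would matter if I were inferring normal movement from a trained mouse's breakpoint or collection latency. But these mice have learned no task and had nothing to respond to, so my counts already measure spontaneous movement. Every recording also lasted equally long, which means converting to rates would change nothing. I will make the ordinary comparison of beam counts between drug and vehicle groups and report the difference with its confidence interval.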